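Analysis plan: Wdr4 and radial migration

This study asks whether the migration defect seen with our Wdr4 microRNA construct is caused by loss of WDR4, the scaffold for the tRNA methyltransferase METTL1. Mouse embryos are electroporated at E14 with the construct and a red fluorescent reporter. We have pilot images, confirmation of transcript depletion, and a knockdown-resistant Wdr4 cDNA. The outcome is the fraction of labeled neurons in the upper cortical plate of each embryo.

The usual first move would be to add back WDR4 and blame an off-target effect if nothing improved. We will not apply that rule. Endogenous METTL1, although untargeted, may be insufficient to rebuild the complex with the added scaffold. Our primary rescue will therefore supply both proteins.

**Preparation.** We will quantify soluble and total WDR4 with and without METTL1 to look for partner dependence. Both cDNAs will use the same promoter. A dose series with METTL1 held fixed will identify the least WDR4 plasmid that gives complete recovery.

**Groups.** A non-targeting control will accompany four knockdown arms, receiving empty vector, WDR4, METTL1, or WDR4 plus METTL1. Two arms without knockdown, receiving METTL1 or both proteins, will measure overexpression effects. A separate Mettl1 knockdown will test for a similar defect.

**Comparisons.** Brains will be scored blind at E18, since postnatal scoring could miss a delay. We will estimate each rescue arm's difference from both knockdown and control, with confidence intervals. Using group means, recovery will be calculated as (rescue − knockdown) / (control − knockdown).

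**Interpretation.** Recovery confined to the two-protein arm will support a specific, partner-dependent phenotype. Recovery with WDR4 alone will also support specificity and suggest that endogenous METTL1 suffices. Failure of WDR4 alone will never be treated as proof of off-target activity. If all arms fail, specificity will remain unestablished.

**Secondary analyses.** After wild-type rescue succeeds, inactive METTL1 will be substituted to test the need for catalysis. WDR4 variants will then be examined with METTL1 at comparable protein levels. Their solubility and enzymatic activity will be measured separately, because forced expression can compensate for instability.

**Limitations.** The rationale rests on sparse evidence from a different enzyme complex. Partner dependence is therefore a hypothesis here, tested by comparing the single-protein and two-protein arms directly.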